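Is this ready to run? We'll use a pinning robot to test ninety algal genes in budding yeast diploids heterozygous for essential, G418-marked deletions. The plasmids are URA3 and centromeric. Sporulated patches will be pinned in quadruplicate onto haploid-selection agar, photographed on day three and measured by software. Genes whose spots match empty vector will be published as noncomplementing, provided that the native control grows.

**Best answer:** Look at your last sentence, where "no different from background" becomes "doesn't work". A measurement that pools many cells can conceal a small, slowly growing minority, and a vigorous positive control says little about whether that minority would register.

Each of your spots would mix any rescued spores with cells that escape selection. An algal gene giving modest rescue might add too little area for the software to notice, and so be published as a failure.

With ordinary spread plates, Magic Marker selection can miss around a third of complementing genes, including partial rescuers and yeast's own copies. Masking by background is the probable contributor, though unproven. Other groups have had mixed results, and pinning may behave differently, so treat this as a suspicion to test.

Run the robot as a first pass, confirming that positives depend on the plasmid. Before calling any gene negative, dissect it on nonselective agar alongside both controls. Start at twenty tetrads, continue until about fifteen wild-type spores carry plasmid, and incubate for a week. Recurrent third spores or pinprick colonies are rescue if they resist G418, need no uracil and cannot grow on 5-FOA. Allow for forty-five genes or more, and list any you can't reach as untested by dissection.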